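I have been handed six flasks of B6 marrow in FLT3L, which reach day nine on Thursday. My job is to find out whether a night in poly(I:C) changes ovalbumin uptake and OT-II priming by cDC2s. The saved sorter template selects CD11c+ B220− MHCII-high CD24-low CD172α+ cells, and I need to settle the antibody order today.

That template captures two functionally different kinds of cell: cDC2s and their lineage's CD115+ CX3CR1+ precursors, which eat plenty but prime badly. Precursors could be half my control sample, and poly(I:C) depletes them. I could therefore see less uptake and better priming even if no individual cDC2 changed.

I'll order CD115, CX3CR1 and CD83 antibodies, plus a viability dye. CD115 is easily lost, so staining stays cold. Within the template's live singlets, fluorescence-minus-one controls will define my CD115− CX3CR1− cDC2s. I'll split those into mature and immature by CD83 and save the double positives as a comparator.

Uptake needs an hour with labelled ovalbumin at 37°C and 4°C. Priming needs a 30-minute pulse at 100 µg/mL, a wash and the sort, followed by titration onto 25,000 naive OT-II cells for three to five days. I'll watch for precursor death in those wells.

I'll compare treatments subset by subset and record frequencies for every flask. "Half" is only one lab's experience, so I need my own count.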